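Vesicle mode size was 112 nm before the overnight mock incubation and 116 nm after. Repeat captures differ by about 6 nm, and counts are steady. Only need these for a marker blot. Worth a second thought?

No, go ahead with the blot. A 4 nm shift is within your 6 nm variation between captures, and steady counts give no hint of meaningful aggregation or loss. Load equal particle numbers or equal volumes if you're comparing before and after, and if you're probing CD9, CD63 or CD81, check whether your antibodies need nonreducing sample buffer, as many do.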